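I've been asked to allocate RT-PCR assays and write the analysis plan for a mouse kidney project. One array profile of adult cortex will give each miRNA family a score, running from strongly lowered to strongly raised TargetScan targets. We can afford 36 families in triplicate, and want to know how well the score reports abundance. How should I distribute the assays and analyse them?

My first thought is to take eighteen families from each extreme and calculate a correlation. But that assumes an indirect indicator responds along its whole length. An indicator based on suppression can flatten out when there is too little suppressor to do anything. If only one half responds, the extremes still differ, and a line through them makes the flat half look informative.

Here the flat part probably begins among the unshifted families, many of which may already be too scarce to repress. Abundant miRNAs with lowered targets could supply my entire correlation. I would then announce that raised targets identify the scarcest miRNAs, having left out the only group that could contradict me.

Within one profile, lowered targets suggest abundance, but families with raised targets are not detectably scarcer than unshifted ones. So I need the middle. I'll assign twelve families each to the lowered, unshifted and raised groups, mix the groups across plates, and specify two separate comparisons against the unshifted group. I expect higher abundance in the lowered group and similar abundance in the raised group, although twelve families can't exclude a small difference. I'll also tabulate 3′UTR length and GC content by group, because raised sets tend to have long, GC-poor UTRs and may owe their position to properties of the genes.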